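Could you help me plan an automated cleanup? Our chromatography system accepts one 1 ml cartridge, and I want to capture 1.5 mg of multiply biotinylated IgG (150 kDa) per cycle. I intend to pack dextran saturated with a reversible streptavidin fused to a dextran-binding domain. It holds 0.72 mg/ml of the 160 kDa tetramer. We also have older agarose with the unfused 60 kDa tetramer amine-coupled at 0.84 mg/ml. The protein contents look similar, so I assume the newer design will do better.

Pack the agarose. Those similar weights conceal very different numbers of molecules, and in a fixed cartridge you need the highest product of ligand density and targets bound per ligand.

First, divide each loading by its tetramer mass. The agarose has 14 nmol/ml and the dextran has 4.5. Adding more fusion will not help, because those beads are already full.

Next, estimate mg/ml as density × two usable sites × efficiency × 150 ÷ 1,000. Using 0.5 for amine coupling gives 2.1 mg/ml, while 0.75 for the oriented fusion gives about 1.0. Its better efficiency cannot repay a threefold shortage of ligand.

Then allow a margin by loading to 80%. That permits about 1.7 mg on agarose and 0.8 mg on dextran, so only the agarose is likely to meet your goal.

Finally, treat these efficiencies as guesses for IgG under flow. Overload the cartridge at your intended flow rate, subtract flow-through and washes from input, and assay the eluate. If capacity falls short, slow the loading or reduce the amount per cycle.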